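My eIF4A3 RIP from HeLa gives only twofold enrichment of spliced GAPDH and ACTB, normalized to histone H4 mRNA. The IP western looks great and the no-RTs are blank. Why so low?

My best bet is the normalizer or the targets, since the western shows that the pulldown works. Histone H4 is intronless, but eIF4A3 can bind such mRNAs weakly, so dividing by it may understate enrichment. Calculate percent input for each transcript in both the IP and IgG, then consider these causes:

1. Translation has removed the EJCs. GAPDH and ACTB are stable and heavily translated, so most copies lost theirs long ago, and twofold may be real. Expect low recovery of both, with H4 near IgG. Use nuclear extract, or try 100 µg/ml cycloheximide for two to three hours before harvest.

2. H4 signal is compressing the ratio. If H4 is high in IgG too, preclear, shorten the IP to two hours and wash five times with 300 mM NaCl. If it is high only in the IP, you are probably dividing out real binding, so report each target over its own IgG value. Intronless binding varies with transcript and protocol and may be negligible, so check that H4 sits near IgG and is unaffected by eIF4A3 knockdown before calling it a negative.

3. The antibody mostly captures free eIF4A3. Blot the IP for Y14 or Magoh, and if they are missing, switch antibodies or pull down Y14.

Next time, run whole-cell and nuclear lysates side by side, and add a spliced NMD target such as GAS5, which should respond strongly to cycloheximide. If enrichment stays low, add a limited RNase digestion and compare short amplicons covering the site 24 nucleotides upstream of a junction with the distal 3′ UTR.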